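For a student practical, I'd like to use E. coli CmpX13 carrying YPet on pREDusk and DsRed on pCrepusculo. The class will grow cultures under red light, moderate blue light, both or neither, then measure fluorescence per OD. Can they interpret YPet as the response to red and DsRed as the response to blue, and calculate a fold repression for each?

Yes, they can. Red light shifts pCrepusculo's reporter when the other plasmid is pREDawn, but yours is pREDusk. Neither of your circuits has an inverter, and at moderate blue each reporter follows only its own color. Have the students subtract blanks, divide fluorescence by OD, and calculate repression as the dark value divided by the illuminated value, using red for YPet and blue for DsRed. Both should be high in darkness and low under combined light. No correction between channels is needed, so run the practical as planned at your current blue setting.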